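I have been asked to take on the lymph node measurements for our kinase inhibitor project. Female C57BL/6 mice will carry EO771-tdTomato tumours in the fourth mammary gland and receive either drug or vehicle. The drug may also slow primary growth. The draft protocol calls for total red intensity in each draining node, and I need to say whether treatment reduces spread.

My first concern is what the red will represent. In these mice, tdTomato builds up on follicular dendritic cell (FDC) networks in the B-cell follicles. They are a main source of signal, and they look about as bright whether a tumour spreads well or badly. Total intensity would overstate metastasis and could make a useful drug look inactive. Subcapsular sinus macrophages contain reporter too.

Could I just require cells to be CD45-negative? No, because FDCs are stromal and meet that requirement themselves. They probably hold the protein in antibody complexes, though they might capture debris without antibody. My scoring will be the same in either case.

I need to see which structures carry the signal, so this is my plan.

1. I will collect each node when its primary tumour reaches a common target size, so that slower growth doesn't pass for reduced spread. I will log days since implantation, since treated mice may take longer.
2. I will fix the nodes and cryosection at least three levels, remembering that small deposits can fall between them.
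3. I will stain with CD21/35 to find the FDCs, IgD to outline the follicles, and DAPI to show nuclei.
4. I will exclude the net-like red on FDCs, which is the change that matters most. I will also leave out red inside macrophages, adding a macrophage marker wherever I can't tell.
5. I will count intact, nucleated cells that are filled with reporter and lack CD21/35, searching the subcapsular sinus first and then deeper tissue.

If a large mass of intact, evenly red cells expands the sinus, reporter and DAPI will be enough to call that node positive. Small deposits and the comparison of burden need the full stain.

I know of no direct comparison of this scoring with total intensity or flow, so I won't quote a gain in accuracy. I'll order the antibodies and make confirmed tumour cells our endpoint.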